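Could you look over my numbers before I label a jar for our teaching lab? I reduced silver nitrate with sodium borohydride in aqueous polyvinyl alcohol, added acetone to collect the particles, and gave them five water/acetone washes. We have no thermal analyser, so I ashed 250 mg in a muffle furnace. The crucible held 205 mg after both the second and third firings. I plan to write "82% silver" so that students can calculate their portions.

Hold off on the label until you have a silver assay. Constant weight shows that nothing more is leaving the crucible, but it does not identify what remains. Borohydride ends up as sodium borate, which acetone can throw down with your particles at every wash. It survives a furnace just as it survives a thermal analyser, so your result means "at most 82%."

1. Dissolve an accurately weighed sample of unfired powder in nitric acid under a hood. Boil off the nitrogen oxides, cool, and titrate with standard thiocyanate using an iron(III) indicator. Multiply the moles of titrant by 107.87 g/mol and divide by the sample mass in grams. This fraction belongs on the label, and students should divide their target silver mass by it.

2. Compare that fraction with 0.82. If they agree, the ash is probably all silver. If the titration comes out lower, have boron and sodium determined.

3. Send unfired powder for diffraction with copper radiation over roughly 5 to 90° 2θ. Ask about borate peaks before the first silver line near 38°, and request Rietveld weight fractions for all crystalline phases.

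4. If the phases are silver (S) and tincalconite (T), calculate 0.82 × S/(S + 0.69T) as a second estimate of silver content. The coefficient allows for the water this borate loses on firing. Trust the titration more, since diffraction fractions leave out polymer and noncrystalline borate, and absorption can make silver read low.

5. If you need clean material, centrifuge or ultrafilter it using only water, then titrate again.

The salt could be something like a fifth of the crystalline material, although that figure rests on little evidence and your jar may differ. Gentle heating is no shortcut either. A loss below 200 °C may suggest a hydrate, but borate can be present without one.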